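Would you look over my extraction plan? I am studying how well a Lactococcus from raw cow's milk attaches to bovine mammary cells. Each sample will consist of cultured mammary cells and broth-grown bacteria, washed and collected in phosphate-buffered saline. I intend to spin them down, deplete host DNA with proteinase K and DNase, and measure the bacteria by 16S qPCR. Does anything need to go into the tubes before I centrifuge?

No, you can spin them as they are. An addition beforehand matters when the sample is raw cow's milk itself, whose casein pellets with the cells. With host depletion, dispersing that casein with a generous dose of EDTA before spinning gives a 16S Ct nearly two cycles below that from a brief, small dose on the pellet.

Your organism came from milk, but your tubes hold cultured cells in saline, so there is no casein to disperse. Pellet the suspensions, deplete the host DNA and extract as you planned.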